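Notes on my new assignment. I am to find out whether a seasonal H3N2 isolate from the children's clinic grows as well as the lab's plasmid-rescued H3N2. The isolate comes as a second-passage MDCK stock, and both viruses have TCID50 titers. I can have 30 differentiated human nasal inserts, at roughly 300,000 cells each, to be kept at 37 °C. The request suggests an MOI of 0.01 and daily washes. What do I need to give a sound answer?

I notice that these stocks have different histories. In nasal cultures at this temperature, a passaged isolate can lose to a rescued virus at 0.01 and 0.1 and tie with it at 0.001. Its curves flatten as the input rises, while the rescued virus gets to similar titers regardless. That shortfall probably comes from something carried in the stock. With only the suggested dose, I would risk calling the clinic's strain weak when a tenfold dilution would have changed my answer.

So I need all three doses, and I am choosing 0.001 as the anchor before I see any data. Two viruses at three doses, with three inserts each, will take 18 inserts.

The inoculum is the MOI times the number of cells. I will confirm the count, but at 300,000 cells I need 300, 3,000 and 30,000 TCID50 per insert.

Once the washes are titrated, I will make one plot per virus with its three doses overlaid, and look for flattening. Then I will compare the viruses dose by dose. Agreement throughout means I have no deficit to report. A gap that persists at 0.001 goes into the report as a growth difference under these conditions.

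A gap only at 0.01 or 0.1 needs more work, because the series cannot tell me where it comes from. For that I need an independently prepared stock of the isolate, matched by sequence. I would run it next to mine at 0.001 and the troublesome dose, with three inserts each. That takes the remaining 12, so I should ask for one extra insert for counting.

If mine lags only at the higher dose, I will keep to 0.001 or retire the stock, and I will not write "defective interfering particles" without assaying defective genomes. If both stocks agree at 0.001 and 0.01 and neither flattens, 0.01 is fine for later work.

I will book 18 inserts for the series, reserve the other 12, and request the second stock today.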